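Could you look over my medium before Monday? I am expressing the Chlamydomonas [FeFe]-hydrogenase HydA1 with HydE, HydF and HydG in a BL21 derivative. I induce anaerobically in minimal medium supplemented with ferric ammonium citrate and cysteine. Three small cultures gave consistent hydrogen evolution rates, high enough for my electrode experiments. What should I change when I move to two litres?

Keep the recipe and scale it proportionally, maintaining anaerobic induction and handling. Metal dosing would need another look if you were making a [NiFe]-hydrogenase, because BL21 imports nickel poorly. Labs disagree on the best dose for those enzymes, so you would check 1 to at least 100 µM in your own strain. HydA1, however, is an [FeFe] enzyme, and neither it nor its maturation proteins need nickel. Grow the two litres with the same iron and cysteine concentrations, confirm that specific activity matches your small cultures, and start the electrode work.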